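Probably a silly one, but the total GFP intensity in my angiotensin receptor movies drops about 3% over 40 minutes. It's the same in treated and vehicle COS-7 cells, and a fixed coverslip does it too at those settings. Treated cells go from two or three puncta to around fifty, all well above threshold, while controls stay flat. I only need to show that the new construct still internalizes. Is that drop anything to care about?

No, that drop is nothing to worry about. Since the fixed coverslip does it too, it is almost certainly mild photobleaching, or perhaps slight illumination drift. A 3% loss can't turn two or three puncta into fifty, and your flat vehicle controls show that imaging alone isn't producing them.

Keep your settings and skip bleach correction. Plot puncta per cell over time for both groups across your independent experiments, and show before and after images with the same display range. That makes the case that the construct internalizes.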